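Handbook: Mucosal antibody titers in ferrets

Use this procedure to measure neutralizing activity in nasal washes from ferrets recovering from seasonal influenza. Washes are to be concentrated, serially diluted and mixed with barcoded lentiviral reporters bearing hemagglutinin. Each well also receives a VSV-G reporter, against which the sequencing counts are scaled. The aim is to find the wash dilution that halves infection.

Qualify the standard first. Ferret serum has been reported to inhibit VSV-G lentivirus while sparing particles with the retroviral envelope RdPro. Washes may behave differently, so they need their own test.

1. Process two or three washes exactly as for the assay, since preparation might alter their effect.
2. Titrate them against the standard alone, in duplicate on one plate. Use RdPro if stocked. Otherwise test VSV-G, which may save you making anything new.
3. Begin at the strongest wash concentration you will assay, where inhibition should be easiest to see. Include wash-free wells as the baseline.
4. Divide each signal by that baseline and look for values near 1 throughout. This is the deciding step, because scaling to a suppressed standard makes the test virus look more infectious and the antibodies weaker.
5. If the signal drops, test the other envelope. If both drop, examine cell viability, since damaged cells could lower both, and scale to neither.

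Adopt the standard whose curve is level, and requalify it whenever the source or processing of the washes changes.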